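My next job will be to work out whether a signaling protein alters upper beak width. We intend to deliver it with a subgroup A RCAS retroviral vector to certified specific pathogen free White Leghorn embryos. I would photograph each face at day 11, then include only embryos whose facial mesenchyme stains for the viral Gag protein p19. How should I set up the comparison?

My inclusion rule comes first. Head mesenchyme stains for Gag without injection in some certified White Leghorn flocks, so failed injections could enter my treated group and mask a width change. I'll stain every fifth 10 μm facial cryosection from about eight uninjected day 11 embryos, with infected and secondary-only controls. A clean screen lets me use recurring p19 patterns, though one-offs will still need confirming. If any stain, I'll change to a flock that passes, or select by anti-RSV A antiserum once it labels infected tissue and leaves uninjected Gag patches blank.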